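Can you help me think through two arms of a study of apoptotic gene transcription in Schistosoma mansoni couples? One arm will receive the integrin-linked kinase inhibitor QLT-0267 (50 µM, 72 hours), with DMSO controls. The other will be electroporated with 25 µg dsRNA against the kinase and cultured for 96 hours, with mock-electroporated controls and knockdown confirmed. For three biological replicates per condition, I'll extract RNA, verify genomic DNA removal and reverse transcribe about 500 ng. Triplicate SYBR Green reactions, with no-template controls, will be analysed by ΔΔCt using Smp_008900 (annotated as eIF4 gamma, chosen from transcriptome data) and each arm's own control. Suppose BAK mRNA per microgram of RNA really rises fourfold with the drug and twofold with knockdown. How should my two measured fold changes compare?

You should measure roughly fourfold with the drug and twofold with knockdown, so the drug's fold change should be about twice as large. These correspond to ΔΔCt values near −2 and −1, assuming both primer pairs amplify efficiently.

Each result is the true BAK change divided by any change in Smp_008900, so it is worth asking whether the reference could move. Any effect of electroporation itself is shared by the mock controls and cancels, as do solvent and culture time within each arm. Only a response specific to the inhibitor or dsRNA would remain. To erase your difference, the drug would have to raise the reference twofold relative to its behaviour under knockdown. Nothing here suggests that for a housekeeping translation factor transcript, particularly as signalling downstream of this kinase regulates translation mainly through phosphorylation. With about 500 ng in every reverse transcription, a shift that large would also show as roughly one cycle in your raw reference Ct values.

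Three biological replicates will give some scatter, but expect values centred near four and two.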